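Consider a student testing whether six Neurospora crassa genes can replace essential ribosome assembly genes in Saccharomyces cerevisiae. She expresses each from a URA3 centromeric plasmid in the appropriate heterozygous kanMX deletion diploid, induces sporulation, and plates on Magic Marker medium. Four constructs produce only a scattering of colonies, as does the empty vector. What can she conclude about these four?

She needs tetrads from all four before concluding anything. Plating may overlook about a third of genuine rescue, including partial and even native-gene rescue. She should dissect onto nonselective agar, alongside empty-vector and native controls, and wait a week. Small or third survivors demonstrate complementation when they recur, resist G418, grow without uracil, and die on 5-FOA. Absence of rescue is meaningful only with valid controls and around fifteen plasmid-bearing wild-type spores. Because the shortfall is sparsely documented and inconsistent among laboratories, she should measure it by comparing her two sets of results.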